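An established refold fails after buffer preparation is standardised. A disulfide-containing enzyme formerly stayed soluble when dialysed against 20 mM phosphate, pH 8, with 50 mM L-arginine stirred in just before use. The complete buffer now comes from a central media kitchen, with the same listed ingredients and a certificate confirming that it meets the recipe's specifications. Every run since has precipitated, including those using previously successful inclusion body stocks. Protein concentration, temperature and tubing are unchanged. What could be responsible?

My best bet is that the kitchen's buffer really is at pH 8, and yours never was. Stirring in 50 mM arginine free base overwhelms 20 mM phosphate and takes it to around pH 10 to 10.5, whereas a kitchen would normally adjust the pH with everything dissolved. That alkalinity may have kept your enzyme soluble, plausibly by increasing charge repulsion and speeding disulfide exchange. Ask for the actual preparation record, and consider these too:

- The kitchen may use arginine hydrochloride, which does not raise the pH, or titrate differently, changing the ionic strength.
- Heating or storage may have changed the buffer, though arginine often tolerates autoclaving. Order the phosphate alone and add fresh arginine, or request 0.22 µm filtration.
- Different water or less dissolved oxygen may have altered disulfide formation if you rely on air oxidation. Fresh 1 mM reduced and 0.2 mM oxidised glutathione can make this more reproducible, but test it separately.

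First, make a batch exactly the old way and compare its pH and conductivity with the kitchen's at the same temperature. That may reveal the difference in ten minutes.

Many proteins refold well at pH 8, so confirm the cause by splitting one solubilised stock between small dialyses against the old preparation, the same titrated to pH 8 with HCl, the kitchen buffer, and kitchen buffer adjusted to the old measured pH. If success follows the higher pH, you have your answer. If not, test your own buffer after autoclaving. Compare activity at a common assay pH as well as soluble protein, since a clear solution can still be misfolded.

If pH is responsible, rewrite the recipe: set the phosphate to pH 8.0, add 8.71 g/L arginine free base, and record the final pH without correcting it. Keep the alkaline step cold and brief, with any urea fresh, to limit chemical damage.

Meanwhile, make the buffer yourself. The precipitates are worth keeping, as they can often be redissolved in 6 M guanidine with DTT and refolded.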